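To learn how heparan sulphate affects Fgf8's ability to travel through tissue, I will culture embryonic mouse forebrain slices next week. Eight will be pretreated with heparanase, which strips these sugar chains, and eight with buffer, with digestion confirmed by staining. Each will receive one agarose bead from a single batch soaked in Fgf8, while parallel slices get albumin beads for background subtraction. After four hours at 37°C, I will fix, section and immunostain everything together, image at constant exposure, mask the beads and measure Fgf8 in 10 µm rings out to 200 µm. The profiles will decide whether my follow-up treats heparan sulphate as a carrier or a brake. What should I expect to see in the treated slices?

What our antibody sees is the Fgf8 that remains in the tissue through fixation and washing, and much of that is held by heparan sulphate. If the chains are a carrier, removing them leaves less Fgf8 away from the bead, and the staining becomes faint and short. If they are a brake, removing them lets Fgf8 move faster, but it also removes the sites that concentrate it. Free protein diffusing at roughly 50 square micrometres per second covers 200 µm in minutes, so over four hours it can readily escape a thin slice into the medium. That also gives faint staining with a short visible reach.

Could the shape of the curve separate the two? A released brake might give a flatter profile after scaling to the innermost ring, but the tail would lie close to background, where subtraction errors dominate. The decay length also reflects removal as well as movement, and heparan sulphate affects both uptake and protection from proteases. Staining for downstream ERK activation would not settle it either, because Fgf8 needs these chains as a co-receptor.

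If Fgf8 keeps escaping or being degraded for four hours, though, what replaces it? The bead is a limited reservoir, and using one batch guarantees only a similar starting load. Faster loss in treated slices could leave that whole group with weaker sources. Replication would not average this away, and our mask would discard the evidence.

Nothing in the protocol reveals how quickly a bead empties, so here we depend on what has been found experimentally. Bead signal tends to drop markedly in digested tissue while holding steady in controls, and an initially stronger gradient can be nearly gone by four hours. That knowledge rests on few observations, so we need to establish our own time window.

We should expect dim treated slices, with reasonable but not complete confidence, and should not take them as evidence for a carrier. Next week we should sample at one, two and four hours and read unsaturated signal just inside each bead's rim, basing the follow-up on profiles from before the sources diverge.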